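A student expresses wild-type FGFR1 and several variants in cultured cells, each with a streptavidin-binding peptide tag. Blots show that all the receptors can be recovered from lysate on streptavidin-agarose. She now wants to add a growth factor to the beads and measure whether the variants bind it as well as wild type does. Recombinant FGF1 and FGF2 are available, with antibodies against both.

**1. Which ligand should she try first, and why?**

She should use FGF2. FGF1 is tempting because it binds every FGFR isoform and is less basic, but it can stick strongly to streptavidin-agarose itself. Boiling releases ligand from resin and receptor together, making variants look more like wild type. If background equals the specific wild-type signal, an inactive variant appears half active.

**2. How should she run the experiment?**

Lyse about two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and clarify. Capture the receptor on equilibrated resin for one hour at 4°C, then wash with lysis buffer followed by PBS.

Add 5 µg FGF2 to each sample and to an equal volume of empty resin, and incubate for one hour at 4°C. No added heparin is needed. Wash all tubes with lysis buffer containing 0.3% Nonidet P-40, then PBS. Elute in Laemmli buffer and blot for FGF2 and FGFR1.

These starting conditions rest on limited evidence, so confirm that empty resin holds far less ligand than wild-type beads. Use that contrast to choose resin volume and wash number.

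**3. How should she interpret the bands?**

She should calculate binding as (ligand on receptor beads − ligand on empty beads) / captured receptor. This correction is unreliable if background makes up most of the signal.

Before claiming equal affinity, she must try lower doses, because 5 µg FGF2 in 500 µL is roughly 600 nM and could saturate the receptors. Binding in lysate also does not show that a variant reaches the cell surface.

If she later needs FGF1, perhaps for a IIIb isoform, she should first screen supports and blocking conditions with ligand alone, since the sticking may not occur under all conditions.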